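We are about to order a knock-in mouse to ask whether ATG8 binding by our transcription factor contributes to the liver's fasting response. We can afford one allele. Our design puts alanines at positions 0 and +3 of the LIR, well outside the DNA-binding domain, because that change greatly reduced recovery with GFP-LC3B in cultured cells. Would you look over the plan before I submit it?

Loss of binding to one ATG8 paralog does not establish loss of binding to the others. Your allele could retain enough partners to function, leaving you with a normal mouse and no answer. Choose it in cells first.

1. Add a candidate that deletes the core and downstream flank, initially residues −1 to +8. Keep localization signals intact. If the motif is within a fold, perturb the ATG8s instead.
2. Compare FLAG-tagged wild type and both candidates across GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, with a GFP-only control. Use human LC3C, since mice lack it. Recover the nuclear pool and verify p62 capture.
3. Score eluted factor per unit of input and captured bait. Demand a large, repeatable drop for each partner of wild type.
4. Test both candidates in knockout liver cells for rescue, abundance, turnover, localization and DNA binding. Check whether individual ATG8 knockdowns affect wild type more than the deletion.

Order the alanine allele if it loses all those interactions. Otherwise, order the deletion only if it passes, since its boundaries come from just one protein. If neither passes, redesign.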